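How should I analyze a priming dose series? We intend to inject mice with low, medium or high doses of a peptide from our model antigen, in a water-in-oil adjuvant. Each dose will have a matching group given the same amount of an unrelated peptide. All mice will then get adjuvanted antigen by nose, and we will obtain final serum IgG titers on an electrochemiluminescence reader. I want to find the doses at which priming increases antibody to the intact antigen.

Most people would divide each test group's geometric mean titer by that of its matched control and plot the ratio against dose. But that ratio also rises when the control falls. In mice, priming with at least one unrelated peptide lowers IgG against a later intranasal protein about threefold, so a test peptide that does nothing can appear effective. Matching the doses does not reveal which group moved.

The drop is established for one control, one viral glycoprotein and one regimen in female BALB/c mice. You need to check your own control at your own doses.

1. Add a group primed with the adjuvant emulsion and no peptide. This is the change that matters most. Add a buffer-only group as well, to measure the emulsion's own effect.

2. Give every group identical antigen immunizations through to the final bleed. A clean homology search or an early pilot with no detectable response cannot show that the control is inert.

3. Take logs of the final titers and run ANOVA. For every peptide group, calculate the difference from adjuvant alone and its confidence interval. Compare test with control at each dose too.

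4. Inspect the controls. Where one is below adjuvant alone, report suppression and judge the test peptide against adjuvant alone. Where it matches within a narrow interval, it is adequate for that regimen and readout. Where the interval is inconclusive, you need more animals. Do not use threefold as a correction factor.

5. Measure antibodies to both peptides in the final sera. Antibodies to your test peptide can appear without any change in the whole-antigen titer, and antibodies to the control would not establish why a drop occurred.

Without a peptide-free group, you could report only that the groups differ and would have to repeat the experiment. Include it now, and call a dose effective only if it exceeds both adjuvant alone and its matched control.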